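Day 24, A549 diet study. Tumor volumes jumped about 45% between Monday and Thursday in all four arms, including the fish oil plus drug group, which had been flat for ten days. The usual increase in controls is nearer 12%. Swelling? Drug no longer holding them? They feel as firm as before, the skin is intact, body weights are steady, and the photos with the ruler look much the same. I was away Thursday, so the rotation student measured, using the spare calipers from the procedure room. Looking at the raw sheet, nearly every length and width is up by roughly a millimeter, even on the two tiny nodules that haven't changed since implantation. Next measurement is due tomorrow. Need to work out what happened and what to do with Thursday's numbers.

This is almost certainly a measurement offset. Even the static nodules gained a millimeter, all four arms moved together and the photos are unchanged, which fits neither swelling nor drug escape. The arithmetic works too: going from 9 by 7 mm to 10 by 8 mm adds 45% to the volume.

Either the spare calipers read high, or the student grips more loosely or includes more skin. Before anyone rezeroes the spares, I'll check their closed reading and test both pairs on an object of known size. Tomorrow we'll each measure the same eight or so tumors with both pairs, including the tiny nodules, without seeing each other's numbers. That will show whether the error follows the tool or the person. I'll measure the full cohort with my usual pair, expecting it to be back on trend.

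Thursday's raw values stay in the record, flagged. If the calipers have a constant offset, I can subtract it from each dimension and recalculate, documenting the correction. Otherwise I'll exclude that session for all arms and show the analysis with and without it. Only if my own readings confirm the jump will I treat it as growth and recheck humane endpoints.

From now on, one pair stays with the study, and anyone covering measures alongside me first.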